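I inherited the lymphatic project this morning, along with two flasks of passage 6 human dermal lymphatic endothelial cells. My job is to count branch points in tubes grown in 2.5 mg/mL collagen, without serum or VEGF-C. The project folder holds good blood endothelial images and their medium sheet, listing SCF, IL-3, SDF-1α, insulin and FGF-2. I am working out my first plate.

Before counting branches, I need real tubes. Copying that sheet would mostly give me cords that appear to fragment with time. I should counter regression from the outset, so I'll have the five-factor medium ready with forskolin (10 µM), IBMX (100 µM), SB239063 (10 µM) and tubacin (10 µM) before casting.

It goes on once the collagen sets and again at 48 hours. I expect branching networks with lumens by fixation at 72 hours. The benefit hasn't been quantified, so I'll judge it against a drug-free row using confocal cross-sections.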